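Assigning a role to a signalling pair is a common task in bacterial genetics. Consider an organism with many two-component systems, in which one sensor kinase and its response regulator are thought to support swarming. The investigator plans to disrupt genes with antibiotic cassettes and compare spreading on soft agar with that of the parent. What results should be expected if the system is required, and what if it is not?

Most investigators begin by disrupting each gene separately and complementing the mutants. A required system should give two rescuable defects, but a dispensable one can give the same. A single knockout can leave an unpartnered protein as well as removing a function, and rescue reverses both changes.

In the Burkholderia pair BprRS, either cassette disruption impairs swarming, while disrupting both leaves it vigorous. The cause may be cross-talk or an effect of the constructs. Do not assume this pattern in another pair, but build the double mutant by default, because it can overturn the conclusion.

Assay two independent isolates of the double together with both singles and the parent, and read the plates before they are covered. Set a meaningful defect in advance, and accept the double as normal only when its confidence interval excludes that defect.

When the double is impaired and restoring both genes rescues it, report the system as required. When it matches the parent, report it as dispensable under those conditions, however well the singles agree.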